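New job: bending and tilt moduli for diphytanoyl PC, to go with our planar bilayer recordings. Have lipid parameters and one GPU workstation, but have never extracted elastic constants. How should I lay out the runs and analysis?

I'd get both moduli from lipid orientation fluctuations (the Watson and Brown method), which works in boxes small enough for one GPU.

1. Build about 512 lipids with 45 waters each, at your recording temperature and salt concentration. Include a DOPC control, which should give a bending modulus near 20 to 30 kT.
2. Equilibrate for 100 to 200 ns at zero tension with semi-isotropic coupling. Expect roughly 0.80 nm² per diphytanoyl lipid.
3. Run three independent 500 ns replicas, saving every 50 ps. Allow two to three weeks per system.
4. Define unit directors from the phosphate/glycerol region to the midpoint of the chain ends. Grid each leaflet at about 1 nm, Fourier transform half their difference, and separate components along and across q.
5. Fit the area-normalised longitudinal spectrum to kT/(κq²) at low q for bending, and the transverse spectrum to kT/(κθ + κtw q²) for tilt and twist.
6. Bootstrap blocks several times longer than the slowest mode's correlation time. If q² times the longitudinal spectrum shows no plateau, enlarge the box.

Real-space splay and tilt distributions are a cheaper alternative for ranking compositions, needing only about 128 lipids, though absolute values depend more on definitions.

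Painted bilayers retain decane, which alters their mechanics, so compare specific capacitance with solvent-free values before applying these moduli to your recordings.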